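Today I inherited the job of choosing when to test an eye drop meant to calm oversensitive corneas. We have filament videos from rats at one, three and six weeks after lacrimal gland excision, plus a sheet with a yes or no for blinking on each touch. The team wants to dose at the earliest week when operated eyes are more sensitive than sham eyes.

Rescore the videos before picking a week, keeping blinks that start during pressure apart from those that start just after release. Around one week, these eyes can blink less than shams under the filament but often as it lifts. Our sheet records either as yes, so I could end up dosing eyes whose pressure response is already reduced. I will choose using the percentage of valid touches with a blink beginning during contact, and list release-only and combined percentages alongside. That early pattern rests on little evidence, so our own footage must decide.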